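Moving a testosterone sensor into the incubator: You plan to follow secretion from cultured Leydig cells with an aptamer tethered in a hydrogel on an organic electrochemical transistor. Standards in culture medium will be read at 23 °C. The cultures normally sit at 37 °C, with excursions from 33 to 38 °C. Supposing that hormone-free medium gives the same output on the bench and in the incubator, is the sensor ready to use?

The readings arise when the target changes the aptamer gel: output drops as gel capacitance increases, and climbs as it decreases. Hormone-free medium never exercises this response, so matching blanks cannot validate it. For cortisol aptamers on this platform in buffer, temperature can invert the signal or extinguish it while solution binding remains. If that carries over to testosterone in medium, rising secretion could look like a decline or like no secretion, even after re-zeroing.

To find out, equilibrate one device in cell-free medium at 23, 33, 37 and 38 °C. Measure triplicate blanks, mid-range doses and near-saturating doses at each, alongside a nonbinding strand. The intermediate dose catches shifts in affinity. Compare the direction and amplitude of the aptamer-specific change, and retain the bench curve only if both are constant at both doses.

If they differ, temperature control may rescue the same aptamer. Where 37 °C gives a clear signal either way, hold the sensor there and recalibrate. Where it does not, read withdrawn medium on a stage held at a responsive temperature, with standards run on that stage.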